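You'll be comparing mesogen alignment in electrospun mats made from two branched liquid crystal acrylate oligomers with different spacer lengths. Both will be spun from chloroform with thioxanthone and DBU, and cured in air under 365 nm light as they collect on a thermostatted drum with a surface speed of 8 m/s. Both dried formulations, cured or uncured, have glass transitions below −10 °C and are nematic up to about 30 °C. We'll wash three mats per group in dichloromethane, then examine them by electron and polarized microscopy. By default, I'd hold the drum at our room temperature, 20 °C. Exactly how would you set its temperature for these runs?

The drum needs to keep the fibres nematic while they crosslink. Dichloromethane will swell the network and erase its order temporarily, so the alignment you see afterwards depends largely on what was fixed during cure. Different spacers often mean different clearing points, which would call for separate settings, but both of yours clear near 30 °C. At 20 °C they are equally far into the nematic phase, and curing neither shifts that boundary appreciably nor vitrifies them.

Those transitions describe dried material, and residual chloroform would lower the clearing point. However, for a radius of about a micrometre and an assumed diffusivity of 10⁻¹² to 10⁻¹¹ m²/s, solvent escapes in a second or less. These fibres cannot form a glassy skin to trap it, and the moving drum keeps them well ventilated.

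The lamp and reaction heat could also eat into the ten-degree margin. Taking an absorbed intensity of 100 mW/cm² and a 100 µm mat conducting at 0.05 W/m/K, the rise above the drum is only about 2 °C, even before allowing for air cooling at 8 m/s. Reaction heat is released gradually as material accumulates and drains away just as readily.

Oxygen inhibition matters in thin acrylate fibres, although thioxanthone with an amine should mitigate it because amine-derived radicals consume oxygen. Warming to hasten cure would spend your nematic margin and encourage uncured fibres to relax or merge. Cooling would buy somewhat more order and viscosity, but could slow cure and eventually condense water, without making the comparison any fairer.

I would hold the drum at 20 °C for all six mats, as you planned. There is little risk that this setting will erase alignment or bias the spacer comparison.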